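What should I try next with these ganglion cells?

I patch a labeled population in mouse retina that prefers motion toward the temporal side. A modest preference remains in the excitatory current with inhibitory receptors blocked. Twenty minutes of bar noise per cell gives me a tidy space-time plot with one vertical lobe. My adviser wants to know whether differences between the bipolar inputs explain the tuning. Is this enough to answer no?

It is not enough. Your plot argues against a strong kinetic gradient, but inputs with the same kinetics can be almost as effective if they vary in size, orientation or surround. Because a bar stimulates many overlapping fields at once, the total current can look ordinary in all those cases. The decisive experiment is to measure the inputs one by one.

1. Determine the preferred direction, then image a glutamate sensor across the arbor. Draw small regions, since combining terminals exaggerates width.

2. Flicker independent black or white bars, roughly 20 µm wide, at right angles to the preferred axis. Pick a 20–200 ms update from pilot data and collect until split-half maps match. Repeat at other angles to tell large fields from elongated ones.

3. Build each region's onset-triggered average in 20 ms bins. Read kinetics at the center, width at half maximum at the peak time, and surround strength, reach and delay from the flanks.

4. Fit each measurement against position along the preferred axis, including cell and animal as grouping factors.

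5. Cross-check with full-field flashes and moving bars. From entry to exit, a kinetic mechanism runs from slow to fast. A size mechanism runs from small to large, so motion responses lengthen while flash kinetics match. Opposite duration trends can thus support the same preference. Orientation should rotate from perpendicular to parallel, while surrounds may change either way and align peaks only during motion. Check for individually tuned terminals too.

6. Predict unused motion trials at several speeds from the summed fits. Score them with ΣR(θ)cos(θ)/ΣR(θ), where R is peak amplitude and θ is measured from the preferred direction. Equalize each property separately and see how far the score falls.

These mechanisms work in optimized models, but how often real retinas use them is unsettled. If your split halves disagree, treat a missing gradient as inconclusive.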